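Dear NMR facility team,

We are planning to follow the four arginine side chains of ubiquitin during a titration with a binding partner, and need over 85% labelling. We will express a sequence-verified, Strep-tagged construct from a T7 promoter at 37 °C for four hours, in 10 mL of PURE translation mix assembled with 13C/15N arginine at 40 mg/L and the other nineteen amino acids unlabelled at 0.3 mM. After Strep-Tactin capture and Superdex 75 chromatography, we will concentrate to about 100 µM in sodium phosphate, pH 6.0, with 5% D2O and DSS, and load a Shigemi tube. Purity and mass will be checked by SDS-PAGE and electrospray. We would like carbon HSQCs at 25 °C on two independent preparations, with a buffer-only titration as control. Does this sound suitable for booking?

Thank you for the detailed plan. The first thing to consider is what happens to labelled arginine during four hours at 37 °C. In cells or crude extracts, it could be diluted by newly made arginine or broken down, sending label elsewhere. PURE contains purified translation components and essentially lacks those pathways. Unlabelled arginine arriving on tRNA or with the enzymes should be minor, so incorporation ought to exceed 85% comfortably. Electrospray will test this, since four fully labelled arginines add about 40 Da.

Supply also looks adequate. Your 40 mg/L is roughly 0.2 mM, depending on the salt form, giving about 2 µmol in the reaction. That could support roughly 500 nmol of ubiquitin, whereas a 300 µL Shigemi sample at 100 µM needs only 30 nmol, or about 0.3 mg. The reaction is likely to stall for other reasons long before arginine runs out. Assuming half is lost in purification, you need roughly 60 µg/mL, which is realistic for a small, soluble protein.

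Once made, ubiquitin should fold readily and tolerate capture, concentration and hours at pH 6.0 and 25 °C. Its flexible tail, which carries Arg72 and Arg74, could be clipped in a lysate, but there is little protease here and your mass check would reveal it. Rapid exchange with water can weaken guanidinium NH signals, but your carbon HSQCs observe protons that do not exchange. Natural-abundance background should be weak at about 1% per site. Some overlap among the arginine signals is possible, particularly for the two in the tail, although that would limit residue-level detail without invalidating the titration. The buffer-only series covers dilution and drift.

This sounds suitable for booking, and I would go ahead as planned. I am confident about the labelling and reasonably confident about the yield. The main remaining risk is a somewhat dilute sample, which you would know about before reaching the spectrometer and could usually offset with a longer acquisition.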